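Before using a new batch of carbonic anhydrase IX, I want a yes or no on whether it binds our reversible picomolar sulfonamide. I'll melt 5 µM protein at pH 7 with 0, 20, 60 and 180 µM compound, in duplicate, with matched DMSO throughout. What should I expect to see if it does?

A solvent artefact is the usual objection, but matching the DMSO removes it.

Very tight complexes don't always behave as equilibrium theory says during a heating run. Their Tm can reach a ceiling at one equivalent, perhaps because the ligand leaves too slowly. Anyone fitting Kd to that ceiling gets too weak an affinity, and needs a fit anchored at 1:1 instead.

It may well happen in your wells, but you aren't calculating a Kd. All three doses exceed the protein concentration, so a batch that binds should melt clearly above the ligand-free control in each, typically by many degrees. The three values may climb with dose or be almost identical, and either pattern means yes. Run it as planned and compare them with the control.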